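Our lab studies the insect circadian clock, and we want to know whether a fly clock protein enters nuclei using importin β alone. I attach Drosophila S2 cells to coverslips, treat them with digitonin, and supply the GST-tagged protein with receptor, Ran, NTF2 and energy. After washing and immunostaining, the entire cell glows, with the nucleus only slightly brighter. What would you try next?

The usual mix omits detergent to spare the envelope, but this can leave cargo stuck to cytoplasmic remnants, masking import. Add 0.01% Triton X-100 during transport, a dose that can clear background while preserving nuclear accumulation.

Evidence is limited and comes from human cells, so compare it with no blocker and 1% BSA in yours. After incubation, stain an intranuclear protein without additional detergent. Nuclei should exclude the antibody unless given 0.25% Triton, and should also exclude a cargo-sized dextran. Keep the trace detergent if it is cleanest and passes. Otherwise, lower it or use 1% BSA.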